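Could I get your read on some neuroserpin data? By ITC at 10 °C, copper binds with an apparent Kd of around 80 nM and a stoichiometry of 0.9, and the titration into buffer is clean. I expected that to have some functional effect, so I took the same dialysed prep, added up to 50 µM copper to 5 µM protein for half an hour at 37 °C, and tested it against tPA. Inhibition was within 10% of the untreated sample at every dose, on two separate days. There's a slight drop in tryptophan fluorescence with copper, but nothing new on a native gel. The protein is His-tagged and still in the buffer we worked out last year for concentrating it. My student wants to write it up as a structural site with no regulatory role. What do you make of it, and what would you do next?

I wouldn't call it a structural site yet, because my first suspect is the His tag. Tags bind copper tightly, and that could explain the stoichiometry, the slight quenching and the unchanged activity. A clean buffer titration doesn't exclude it.

- Cleave the tag, remove it and the protease, and repeat the ITC in the same buffer. If binding disappears, you have your answer. If the tag isn't cleavable, titrate an unrelated protein with the same tag while you make an untagged construct.
- Check what is in that concentrating buffer. Arginine, glutamate, histidine and Tris compete for copper, while additives such as glycerol may suppress polymerisation and hide an effect. In the related serpin PAI-1, stabilising levels of ammonium sulfate suppress copper inactivation while tight binding persists, though neuroserpin may differ. If ITC used this buffer, the tight site should have been filled in your incubation, but weaker sites may not have been, so don't choose doses from the Kd. Exchange into plain MOPS and modest salt at pH 7.4 just before the challenge, and compare both buffers up to 1 mM copper, each with its own copper-free incubation. Correct the pH and watch for precipitation.
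- Consider whether copper came off on dilution into the tPA assay. Keep it present throughout, omit EDTA and BSA, and include a tPA plus copper control. Use subsaturating neuroserpin and follow full progress curves, because the complex is short-lived and an endpoint can miss changes.

If untagged protein still binds, measure thermal stability by CD and polymerisation over hours at 37 to 45 °C, with and without copper. A structural claim needs positive evidence of that kind, ideally with a mutant that loses binding. For now, your student can say that copper binds the tagged protein without measurably changing tPA inhibition at up to 50 µM in this buffer.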